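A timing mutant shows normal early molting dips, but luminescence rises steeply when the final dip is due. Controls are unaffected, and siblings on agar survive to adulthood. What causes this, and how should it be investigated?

Suspect a final molt in which the pharyngeal cuticle fails to shed. This can happen in liquid to animals that look normal on agar. Vulval bursting also raises the signal, but is likelier after a completed dip.

The trace alone cannot decide, so recover worms from their wells soon after the rise, including siblings with normal traces, and examine head, vulva and alae by DIC. Old cuticle attached at the mouth, sometimes with the pharynx partly torn out, confirms failed shedding. Extruded gut or gonad confirms rupture. If neither is present, suspect a leaky cuticle, and test for uptake of Hoechst 33258 alongside controls.

Next, grow siblings on agar and in liquid with and without luciferin, scoring both defects. Keep the earlier molt timings, and report confirmed shedding failure as an attempted molt, stating the culture conditions. If liquid is responsible, time the last molt on agar by watching pumping and shedding.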